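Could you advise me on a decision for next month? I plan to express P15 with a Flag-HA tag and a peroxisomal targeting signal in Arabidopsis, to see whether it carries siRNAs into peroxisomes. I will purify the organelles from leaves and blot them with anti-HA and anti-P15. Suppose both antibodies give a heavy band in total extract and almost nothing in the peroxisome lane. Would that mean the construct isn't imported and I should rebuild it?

Not on that evidence. In Arabidopsis, this fusion can deliver small RNAs while being abundant in total extract and barely detectable in peroxisomes, even with anti-P15. Before rebuilding, purify peroxisomes in parallel from lines with and without the targeting signal, and check that their marker levels are similar. Probe both preparations for an siRNA present in both lines' total RNA. Load more protein for the fusion blot than for the marker blot. If the siRNA arrives only with the signal, keep your line. If you detect neither siRNA nor fusion, treat import as unproven.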